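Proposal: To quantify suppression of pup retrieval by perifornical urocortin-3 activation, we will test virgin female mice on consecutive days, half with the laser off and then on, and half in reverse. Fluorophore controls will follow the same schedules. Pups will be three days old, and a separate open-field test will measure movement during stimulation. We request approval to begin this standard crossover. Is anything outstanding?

Review: A motor deficit could masquerade as poor parenting, but the open-field test is there to detect one.

The unresolved assumption is that either condition can come first without changing the response to the other. Counterbalancing handles a practice effect that adds equally to both conditions. It cannot rescue a treatment that stops working once the subject has had untreated practice.

Half your females would first meet pups with the laser off. A lone encounter of that kind can make parenting persist through subsequent stimulation, probably because it is learned, although the supporting evidence is sparse. Pooling the orders would dilute the effect. The other half would finish before the session in which suppression is clearest.

I would approve a single sequence, ON, OFF, ON, for all animals, including controls. Females should stay pup-naive until the first stimulated test, with tether habituation done in the absence of pups. Keep the daily spacing and cap the tests at five minutes. Make the group-by-session interaction the primary analysis, anticipating little separation initially and a deficit chiefly on day three.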